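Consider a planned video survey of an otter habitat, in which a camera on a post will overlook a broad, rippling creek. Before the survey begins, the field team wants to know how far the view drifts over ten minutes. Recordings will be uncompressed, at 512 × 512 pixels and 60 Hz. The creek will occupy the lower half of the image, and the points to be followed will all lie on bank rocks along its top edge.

The usual approach is Kanade-Lucas-Tomasi tracking with a 31 × 31 pixel window, three pyramid levels and a forward-backward threshold of 0.25 pixels, and its weakness is water that lacks distinct objects. Points placed there make large false jumps, and the threshold eliminates most of their tracks. Measuring such water calls for a 129 × 129 window with one level, a slower combination that jumps less, and a looser threshold, for which 8 pixels is a usable choice.

In this survey, however, all the measured points belong to rocks far from the creek in the image. Each position is estimated from the patch around that point, and no water track contributes to the calculation. The weakness therefore has no bearing on the drift, and the ordinary procedure for solid objects applies.

1. In the first frame, outline the bank rocks and detect minimum-eigenvalue features within that region.
2. Create a MATLAB PointTracker with BlockSize set to [31 31], NumPyramidLevels to 3 and MaxBidirectionalError to 0.25. Initialize it with those features.
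3. Advance through the recording, storing the positions of the points that remain valid.
4. For each point, calculate its displacement from the first frame, d(t) = x(t) − x(0), in both image directions.
5. Take the median across points at each time. Because the rocks are stationary, their shared displacement measures the shift of the view.
6. Plot this shift over the ten minutes, and report its largest magnitude along with the rule used to retain points.

Adopting the water settings here would lengthen the computation and weaken a filter that suits rocks well. The choice follows the surface under the tracked points, so the team should measure its drift with the standard window, three levels and the strict threshold.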